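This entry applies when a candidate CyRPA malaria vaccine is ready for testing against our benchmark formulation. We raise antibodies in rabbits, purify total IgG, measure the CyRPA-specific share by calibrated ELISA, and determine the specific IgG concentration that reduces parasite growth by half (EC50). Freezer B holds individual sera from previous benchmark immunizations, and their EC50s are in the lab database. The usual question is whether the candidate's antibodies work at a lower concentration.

Every EC50 reflects the vaccine, the assay and the cohort of rabbits that made the antibody. Cohorts given the same vaccine can differ two- to threefold, and thawing old sera for a shared assay preserves that gap.

1. Randomize one rabbit delivery among candidate, benchmark and negative controls. This step matters most, because it gives both vaccines the same cohort.
2. Repeat the benchmark's original regimen, immunizing all groups in one facility and period with equal final-dose-to-bleed intervals, so that handling is shared.
3. Quantify all samples together against one tag-free antigen and balance groups across plates, so that measurement favours neither vaccine.
4. Fit one EC50 per rabbit and report the geometric mean ratio with its confidence interval. Exclude Freezer B samples, which would bring the cohort difference back.
5. Run those samples separately labelled on the same plates. Departure from database values suggests drift or storage damage. Otherwise, a gap from the fresh benchmark suggests cohort or lot effects. Record both checks, because evidence on the size of cohort shifts is sparse.
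6. If a fresh benchmark is impossible, label the comparison exploratory, since a shift could create or conceal a difference.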